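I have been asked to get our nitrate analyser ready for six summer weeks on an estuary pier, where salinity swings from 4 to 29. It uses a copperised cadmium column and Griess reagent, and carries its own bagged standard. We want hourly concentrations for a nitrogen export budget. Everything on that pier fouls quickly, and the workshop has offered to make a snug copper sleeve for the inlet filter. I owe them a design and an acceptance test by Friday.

Whatever dissolves from that sleeve will enter my assay, and I could lose anything from a fifth to nine tenths of the signal while still seeing believable tides. The suspected agent is Cu(I), stabilised by thiols and chloride, which breaks down the diazonium intermediate before it becomes dye. This explanation has not been confirmed directly.

It is tempting to argue that the column already contains copper, but that coating should remain metallic because cadmium corrodes first. My usual checks would mislead me too. The bagged standard skips the inlet, clean solutions lack thiols, and a Cu(II) spike tests a form that the system tolerates. Here is what I will do instead.

1. I will specify a 0.45 µm polyethersulfone filter with a plastic holder and guard, and no copper, brass, bronze or copper paint nearby. A looser, ventilated sleeve might do less harm, but there is no established safe gap.
2. I will manage growth by changing filters, confirm the interval at the pier, and add mechanical cleaning if necessary.
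3. If anyone still wants the sleeve, I will fetch fresh pier water covering salinities 4 to 29. I will run replicate portions through sleeved and all-plastic inlets, letting the water stand as it would between hourly readings. Then I will calculate percentage bias as 100 × (sleeved/plastic − 1) and judge it against replicate scatter. This is the test that matters most.
4. I will also challenge the sleeve with nitrate in artificial seawater containing 8 mg/L glutathione. Humic acid is no substitute for this thiol.
5. Once we deploy, I will fill bottles away from the inlet just as the analyser samples, and plot the differences against salinity.

A shortfall that deepens towards high tide would send me back to the hardware, because no constant multiplier could repair it.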